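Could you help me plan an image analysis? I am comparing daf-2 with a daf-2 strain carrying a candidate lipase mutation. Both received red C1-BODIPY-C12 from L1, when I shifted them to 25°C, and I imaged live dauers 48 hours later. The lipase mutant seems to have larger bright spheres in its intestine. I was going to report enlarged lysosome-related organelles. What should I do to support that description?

The detail that stands out is your 48-hour time point, which makes these day 0 daf-2 dauers. At that stage, the bright spheres are predominantly lipid droplets. Your proposed description comes from late non-dauer larvae, where lysosome-related gut granules outshine droplets. Applied here, it could assign your phenotype to the wrong organelle. I would proceed as follows.

1. Confirm that both strains reached dauer together and were sampled at matching times. Droplets are largest around 32 hours after the shift, so a timing difference could resemble a size phenotype. Continue adding dye at L1, as dauers cannot feed.

2. Put most of your effort into crossing glo-4 into both backgrounds to remove gut granules. Image all four strains at day 0 with identical labelling and acquisition settings.

3. If the spheres survive the loss of granules, measure them with the brightest included. If they disappear, your original reading was probably right, and any droplet measurements should come from fixed animals.

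4. Stain fixed siblings with BODIPY or Oil Red O. If droplets really are enlarged, you should see both the live pattern and the difference between your strains again.

5. Seek further positive evidence by looking for CGI-58::GFP at the surface of the red spheres. Prefer it to ATGL-1::GFP, which needs CGI-58 to stay on droplets. You can also check that labelled structures enter the floating, triglyceride-rich layer of an ultracentrifuged lysate.

6. If the checks agree, report enlarged "C1-BODIPY-C12-labelled lipid droplets", giving the stage and feeding procedure.

Support for this assignment is narrow, and the glo-4 test justifies "predominantly" without an exact fraction. Repeat the validation before extending it to aged dauers, dauers induced by starvation or pheromone, or live Nile Red. If you examine your mutant as an L4 or adult, gut granules remain the likely source of the brightest puncta.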